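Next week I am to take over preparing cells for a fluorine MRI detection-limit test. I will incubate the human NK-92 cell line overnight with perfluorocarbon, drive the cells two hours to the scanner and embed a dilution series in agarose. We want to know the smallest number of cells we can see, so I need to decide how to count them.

Getting an accurate count of washed, live cells at the scanner matters most, because every dilution depends on it. Would that count hide anything? With mixed human blood mononuclear cells it could, since overnight perfluorocarbon labeling plus a journey can sharply reduce the measured monocyte fraction without denting overall viability. But NK-92 is a natural killer line, so I have no monocytes to account for.

I'll wash away free emulsion, do my ordinary dye-exclusion count on arrival and make the dilutions from that number.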